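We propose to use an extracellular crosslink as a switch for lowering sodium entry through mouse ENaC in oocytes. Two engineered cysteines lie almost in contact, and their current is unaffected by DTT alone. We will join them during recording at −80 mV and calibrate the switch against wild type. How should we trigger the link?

Most reviewers would ask whether the pair is already bonded, but the lack of a DTT response argues against that. My concern is that the calibration equates a treatment's effect with its intended reaction. A second inhibitory action would be silently added in. Capsaicin, used to silence sensory nerves, also curtails nitric oxide from vessel linings, so nerves get too much credit for dilation. Here an oxidant could act on either cysteine separately, unseen in wild type, making the switch seem stronger than it is.

Peroxide, the obvious choice, can strongly inhibit ENaC through one unpaired cysteine, and DTT will not reset that loss. Start instead with 1 µM copper sulfate for about 40 seconds, which can link without inhibiting controls. Since this rests on one pair, include wild type and both single mutants. Accept the calibration if only the double mutant responds, stays inhibited after washing, and recovers with a minute of 10 mM DTT.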